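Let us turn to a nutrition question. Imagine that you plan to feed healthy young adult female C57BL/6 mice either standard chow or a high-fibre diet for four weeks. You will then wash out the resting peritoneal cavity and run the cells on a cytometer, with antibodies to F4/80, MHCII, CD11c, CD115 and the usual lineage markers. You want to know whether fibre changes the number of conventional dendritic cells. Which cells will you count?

Most people would discard everything CD115+ as macrophages and count the remaining CD11c+ cells. That risks missing part of a dietary effect, because the F4/80-low MHCII+ cells bearing both markers include probable dendritic cells alongside monocyte-derived macrophages. CD64 cannot tell them apart.

So stain the surface, fix, permeabilize and stain for RELMα, taking your cutoff from a fluorescence-minus-one tube. Exclude dead cells, T cells, B cells, neutrophils and eosinophils. Within the F4/80-low MHCII+ gate, CD115− CD11c+ cells are dendritic cells. Among the double-positives, RELMα+ cells are macrophages, and RELMα− cells are tallied separately as probable dendritic cells.

Now, the double-positive population shrinks without Flt3L, a growth factor that dendritic cells need. Why? The likely explanation is that its RELMα− members are dendritic cells, although some could be monocyte-derived cells that have not turned RELMα on yet. You need not settle that to run this experiment, because a separate tally is useful either way. Compare the diets on both counts, and show the two side by side.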